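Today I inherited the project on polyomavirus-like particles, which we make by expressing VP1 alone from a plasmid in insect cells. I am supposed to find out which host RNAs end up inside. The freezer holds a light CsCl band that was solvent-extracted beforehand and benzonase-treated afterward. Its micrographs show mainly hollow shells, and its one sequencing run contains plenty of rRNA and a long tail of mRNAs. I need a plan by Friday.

I could just list the top reads, but that assumes only a capsid could bring RNA through this procedure. Cellular complexes might do so too, and with shells this empty they could account for most of my library. I need to see the same slice of gradient without VP1. The frozen sample has no such partner, so I will start fresh.

First, I will set up three independent pairs of VP1 and empty-plasmid cultures and harvest equal cell numbers. After spinning, I will line up the tubes and pull the mock wherever its partner has a band, however blank it looks. Everything depends on this, because background differs along the gradient. Dialysis, benzonase, extraction and library preparation will be identical, and I will write down actual yields.

Then I will run edgeR, reading enrichment as roughly VP1 counts per million (CPM) over mock CPM. My initial cutoffs will be eightfold enrichment, Benjamini–Hochberg adjusted p under 0.01, CPM over 1 in at least two libraries, and mean particle log2 CPM over 0.5. Hits between mocks will mean tightening them.

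Proportions could mislead me, though. If plasmid transcripts took half the reads, every host CPM would halve. I will therefore check candidates and rRNA by RT-qPCR on equal volumes. Before saying "selective," I will also sequence total RNA from both cultures for abundance and induction.

Both fractions go onto grids so I can look for cellular complexes, and I will score at least 100 particles per preparation as full, empty or indeterminate. A few full ones could supply much of the RNA, so I will reband and watch for a sharp fall in RNA per unit of VP1.

Finally, I will test whether opening the shells exposes candidates to nuclease, disrupting the mock too, since its complexes may also open.

This background is poorly characterized, so only my own mocks can tell me its size. Anything unenriched gets reported as indistinguishable from background, without ruling out random capture.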